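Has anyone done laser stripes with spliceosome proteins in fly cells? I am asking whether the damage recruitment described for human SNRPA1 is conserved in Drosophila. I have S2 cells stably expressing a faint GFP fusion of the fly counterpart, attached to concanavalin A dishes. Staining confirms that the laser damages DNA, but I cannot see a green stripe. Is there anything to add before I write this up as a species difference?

The usual approach is to irradiate untreated cells and take a missing stripe as failure to bind, but this assumes that the protein is available to move. Below saturation, the signal depends roughly on the number of sites multiplied by affinity and by the fraction of protein that is free. A faint fusion may be almost fully occupied in splicing. Human SNRPA1 itself shows little or no recruitment in a low-expressing U2OS line until transcription or splicing is inhibited, so you could be comparing expression levels instead of species.

First, find out how strongly the human protein was expressed in the work you are following. Transfect S2 cells to obtain nuclei around two to four times brighter than yours, and log each one's brightness before firing.

Second, and most usefully, try releasing protein in your existing line. Give separate dishes vehicle, a transcription inhibitor or a splicing inhibitor for about an hour. The human-cell doses are 50 μM DRB and 100 nM spliceostatin A, respectively. Confirm that they work in S2 cells by nascent RNA labeling and RT-PCR for unspliced transcripts. Day-long treatment risks depleting repair proteins.

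Third, acquire images straight after damage, because recruitment may be brief. Subtract background and use R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Set noise limits from undamaged areas, score rises above one as recruitment and drops below one as exclusion, and check that plain GFP does not accumulate.

Fourth, compare the conditions. Stripes with both inhibitors and extra expression point toward limited supply. Photobleach undamaged nuclei, where release should accelerate recovery. Greater mobility with weaker recruitment at similar damage would instead favor sites that depend on transcription.

Finally, test other subunits individually, since human SF3A3 leaves tracks and does so more strongly after inhibition.

This explanation rests on one recruited protein in one human cell type, so it is a working hypothesis in flies. A revealed stripe would show that your fusion can be recruited, leaving the normal behavior of the endogenous protein unresolved.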